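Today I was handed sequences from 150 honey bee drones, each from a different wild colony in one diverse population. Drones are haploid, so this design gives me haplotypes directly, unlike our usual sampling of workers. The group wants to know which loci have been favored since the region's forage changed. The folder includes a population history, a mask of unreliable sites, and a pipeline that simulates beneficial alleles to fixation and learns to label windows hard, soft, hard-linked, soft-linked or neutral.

I have no reason to assume that every favored allele has fixed. What would this pipeline do with a hard sweep halfway up? My first guess is that it would say soft, since diversity survives, but that answer is uncommon. One frequent haplotype among many others resembles what recombination leaves beside a completed sweep, and the usual label is linked. I could lose most of these loci even with perfect centering and perfect phase. The class list is therefore my priority.

1. I will keep the five classes and add partial hard, partial soft and a linked partner for each, with about 2,000 simulations per class under the bees' history.
2. I will divide each region into 11 subwindows. Sweeps go in the middle one, and linked examples get a randomly chosen flanking one.
3. I will draw final frequencies for partial sweeps uniformly from 0.20 to 0.99, and starting frequencies for soft sweeps up to 0.20.
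4. I will sample 150 haplotypes per simulation and apply our mask and estimated mispolarization rate.
5. I will calculate diversity, frequency-spectrum and linkage statistics, plus summaries of iHS and SAFE. I cannot rely on iHS alone, because it localizes sweeps poorly.
6. I will normalize every statistic across subwindows, stack related statistics in adjacent rows, and train a convolutional network.
7. I will build held-out confusion matrices for this network and a five-class one, keeping every sweep type and position separate. Other labs have had mixed results, and bees recombine unusually often, so anyone reusing these notes should repeat this check.

I expect to recover most partial hard sweeps without giving up much on the original classes. Some will still be confused with neighboring windows, and I may misclassify around half of the partial soft sweeps. If the group asks about a particular allele frequency, I will simulate it separately. Before reporting any partial call, I will also look for introgression and balancing selection, especially near the sex-determining locus.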